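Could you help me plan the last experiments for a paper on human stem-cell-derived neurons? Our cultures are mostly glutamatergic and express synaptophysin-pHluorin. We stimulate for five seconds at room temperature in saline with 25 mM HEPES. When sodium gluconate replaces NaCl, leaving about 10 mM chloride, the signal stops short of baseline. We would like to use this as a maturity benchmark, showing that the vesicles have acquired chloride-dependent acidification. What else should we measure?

The pairing of gluconate with 25 mM HEPES is what catches my eye. With little chloride, the buffer enclosed during endocytosis can determine where acidification stops. Full recovery in your NaCl control doesn't exclude this, because the sensitivity emerges when chloride is replaced. Evidence is limited and the mechanism is inferred, so check it in your human cells as follows.

1. Above all, test six baths. Use chloride, gluconate and methanesulfonate, which does not buffer in this range, at 5 and 25 mM HEPES each. Skip iodide, since many chloride conductances carry it.

2. Introduce each bath shortly before recording so the cytosol changes little. Mark GABAergic boutons with an antibody against luminal VGAT and treat them separately, as they may behave differently.

3. Allow for smaller responses by normalising between baseline and the end of the train. Fit F(t) = (1 − P) × exp(−t/τ) + P, leaving the plateau P free.

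4. Isolate acidification from endocytosis by flooding the cells with pH 5.25 MES saline as stimulation ends. Acquire about five frames per second and fit the decay of the surviving fluorescence. Quench unstimulated cells too, for background and exchange time. About 5 seconds is a reasonable guide for the control time constant, but establish your own.

5. Convert any plateau that proves internal to pH. With f(pH) = 1/(1 + 10^(1.35 × (7.09 − pH))), take q = f(5.6) + P × [f(7.3) − f(5.6)], then pH = 7.09 − log10(1/q − 1)/1.35. Acid resistance tells you only where the signal sits.

Base the benchmark on whatever holds with both substitutes at both HEPES levels. If recovery becomes complete but remains slow, your finding is that chloride accelerates acidification, and the plateau should be described as buffer dependent. If all four low-chloride baths leave a plateau, investigate retrieval and free calcium alongside a real need for chloride.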